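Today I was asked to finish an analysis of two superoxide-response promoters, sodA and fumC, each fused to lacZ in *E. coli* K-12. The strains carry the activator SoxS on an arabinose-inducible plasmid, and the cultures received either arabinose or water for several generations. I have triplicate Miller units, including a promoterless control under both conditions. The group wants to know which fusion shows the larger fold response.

I should use the ordinary activity ratio. For each fusion, I'll subtract the matching promoterless background, divide the arabinose value by the water value, and compare the folds with their replicate scatter.

Had we triggered the response with oxidants, I would worry that each was inactivating β-galactosidase to a different extent and hiding some induction. That would call for mRNA measurements and checks on the reporter. Here the response was switched on with a sugar that does not attack the enzyme, so the Miller units already answer the question.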